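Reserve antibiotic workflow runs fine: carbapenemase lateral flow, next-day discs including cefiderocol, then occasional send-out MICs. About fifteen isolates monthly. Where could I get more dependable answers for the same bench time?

Your workflow is mostly sound, and at fifteen isolates a month I wouldn't add a platform. The best gain is in cefiderocol, where discs can falsely call NDM and other metallo-beta-lactamase-producing Enterobacterales resistant, even below the area of technical uncertainty (ATU). For these, accept only susceptible zones outside the ATU, and get an MIC before reporting the rest or counting them in an antibiogram. If most need one, replace their disc with an iron-depleted microdilution kit, checking EUCAST's product warnings first.

Stick to one disc and Mueller-Hinton combination, and plot the QC you already run against the target as well as the range. EUCAST targets are 27 mm for E. coli ATCC 25922 and 26 mm for P. aeruginosa ATCC 27853. A mean more than about 1 mm off deserves a look. Keep a borderline isolate with a known MIC for checking new lots, as it can reveal shifts that the controls miss.

Then choose other send-outs by rule. Refer cefiderocol zones in the ATU, those with inner colonies, and isolates from failing treatment or serious NDM infections where the drug will be used. Send them straight away instead of repeating the disc, and confirm that the laboratory uses iron-depleted broth microdilution.

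Let the lateral flow save you some work, too. NDM, VIM or IMP predicts ceftazidime-avibactam resistance, so for those Enterobacterales the disc position is better spent on aztreonam-avibactam. Resistance in an isolate with only KPC or OXA-48 merits a purity check and referral.

Finally, log each returned MIC beside its zone, grouped as above, within or below the ATU. Overcalling probably varies with discs, agar and local strains, and within a year you should see which of your results need confirming.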